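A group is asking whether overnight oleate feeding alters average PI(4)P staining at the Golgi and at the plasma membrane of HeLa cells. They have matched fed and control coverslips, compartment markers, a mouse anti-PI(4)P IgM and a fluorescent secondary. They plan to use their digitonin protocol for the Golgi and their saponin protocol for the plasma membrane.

A hurried result from one shared stain would understate one pool. Measured brightness reflects available lipid multiplied by detection efficiency, plus background. With recombinant SNAP-P4C, warm aldehyde fixation followed by cold saponin makes both pools detectable, so splitting samples would be wasteful. Here, however, the reagent is an antibody, which detects Golgi poorly after saponin and plasma membrane poorly after digitonin. The planned split is therefore right. Within each protocol, subtract background and divide the fed mean by the control mean. Efficiency cancels, provided feeding leaves it unchanged. Report the two changes separately.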